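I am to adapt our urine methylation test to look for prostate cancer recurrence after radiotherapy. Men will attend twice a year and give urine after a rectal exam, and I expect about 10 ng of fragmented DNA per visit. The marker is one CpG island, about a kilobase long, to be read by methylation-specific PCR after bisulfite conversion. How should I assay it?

A negative here would rest on very few molecules. Whenever a target is that rare, any particular piece of it can be missing from the tube by chance. Fragmentation separates the island's regions and conversion separates its strands, so a single amplicon could overlook recurrences that another would catch.

That is probably why assays within one island often detect substantially different men in urine, even after an exam. I haven't established that it holds after radiotherapy, so I need a pilot.

I'll design two short amplicons in different regions, on opposite strands, and accept either as one positive island. For a and b detections among N recurrences, I'll calculate a + b − ab/N and expect roughly 70% of that gain over the better assay, a thinly supported starting figure. False positives add up too, so I'll repeat the calculation for recurrence-free men and check both forecasts on real specimens before keeping the pair.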